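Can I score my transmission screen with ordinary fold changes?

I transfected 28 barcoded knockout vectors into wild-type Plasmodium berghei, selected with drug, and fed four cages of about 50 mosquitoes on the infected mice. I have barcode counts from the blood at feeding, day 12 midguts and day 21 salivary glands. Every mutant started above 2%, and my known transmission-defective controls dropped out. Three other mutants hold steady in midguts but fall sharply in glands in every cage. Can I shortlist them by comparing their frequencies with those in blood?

When every mutant carries one background barcode and one target barcode, inheritance predicts that the background will supply half the reads at every stage. That provides a check on screens built in female-only lines, whose sterility mutation may also act after fertilization. In crosses to Δnek4 males, for example, the Δmap2 share can be steady in blood yet low and erratic in oocysts and sporozoites, which makes Δhap2 preferable.

Your vectors went into wild-type parasites, so there is no shared sterility mutation to cause this problem and no 50% benchmark to meet. Go ahead with ordinary fold changes.

Divide each barcode's count by the sample's total barcode count. Divide that frequency by its frequency in the blood fed to the same cage, take log2, and summarize across cages. Your starting frequencies and controls support shortlisting all three mutants for confirmation as clonal knockouts.

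Avoid calling the unchanged genes dispensable, though. Mutants in a pool fertilize one another, and a partner's intact allele can cover a defect from the zygote onward.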